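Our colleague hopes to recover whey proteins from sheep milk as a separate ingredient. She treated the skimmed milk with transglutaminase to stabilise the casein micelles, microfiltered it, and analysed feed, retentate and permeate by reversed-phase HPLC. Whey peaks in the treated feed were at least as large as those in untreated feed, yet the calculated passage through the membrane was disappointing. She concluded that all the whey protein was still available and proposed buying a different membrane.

The purchase should wait until she knows what is in the feed. After this enzyme acts, whey peaks can stay large despite monomer loss, probably because cross-linked material shares their retention times. If the membrane holds that material back, it would also inflate the retentate peaks and make transmission look low. How much this matters in sheep milk is uncertain and needs testing directly.

The priority is non-reducing SDS-PAGE of feed given several enzyme doses, including zero, with identical heating. She should use a 4–20% gradient and include standards and unheated milk. A dose-dependent weakening of the whey monomer bands would mean that some protein was modified before it reached the membrane.

For bulk transmission, she can bring permeate and retentate to pH 4.6, filter at 0.45 µm, and determine nitrogen by Dumas combustion. After correcting for dilution and non-protein nitrogen, she multiplies by 6.38 and divides the permeate concentration by the retentate concentration. This lumps all acid-soluble proteins together, including any cross-linked ones, so those filtrates belong on a gel too.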